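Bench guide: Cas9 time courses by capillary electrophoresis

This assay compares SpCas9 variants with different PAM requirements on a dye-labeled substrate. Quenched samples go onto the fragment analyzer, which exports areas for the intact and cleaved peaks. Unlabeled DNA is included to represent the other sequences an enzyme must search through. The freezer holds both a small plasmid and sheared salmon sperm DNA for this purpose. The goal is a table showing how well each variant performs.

1. Treat the two stocks as different reagents, and test each at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL. At the top dose, plasmid slows relaxed variants, whereas salmon DNA can abolish their product peak.
2. Check activity by running enzyme and substrate one-to-one to an endpoint, because inactive protein provides no reserve against trapping.
3. Add ribonucleoprotein after mixing the DNAs, and quench at intervals from seconds to two hours. Plateaus can come early.
4. Calculate cleaved area divided by cleaved plus intact area. Never rescale to the final injection, because wild-type in concentrated salmon DNA may look quick while leaving about four-fifths uncut.
5. Fit one or two rising exponentials and tabulate every amplitude with its rate constant, since rates alone conceal that shortfall.
6. Rank variants in one stock, at a dose where all produce peaks. An absent peak gives only an upper bound and calls for less competitor.
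7. Repeat the titration for new DNA preparations. The reason for the difference is unsettled, so their potency cannot be predicted.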